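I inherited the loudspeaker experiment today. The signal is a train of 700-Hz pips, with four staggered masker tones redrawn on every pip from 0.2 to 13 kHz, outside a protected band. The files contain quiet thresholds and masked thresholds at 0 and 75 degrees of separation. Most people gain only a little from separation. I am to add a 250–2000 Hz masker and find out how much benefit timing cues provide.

I should subtract quiet thresholds before anything else. If most co-located scores are near quiet, the small benefit reflects a floor, and those listeners have plenty of room to worsen.

How much worse could they get? Packing the tones closer adds only a few decibels of nearby energy. But with just three octaves, the pips will probably stop standing out, whatever the protected band does for energy. I will budget about 20 dB in starting levels and limits. Anyone already heavily masked may hardly move.

That number is loosely established, so I need my own anchor. I will put four tones within a third of an octave of 700 Hz, at the usual level and timing, and take that threshold as my first co-located estimate.

Everyone will get both ranges interleaved, so practice cannot pose as a range effect. A condition matching tones per octave will separate density from bandwidth. I will subtract separated from co-located thresholds within each range. If low-pass release is much larger, I must remember that there was more masking to remove.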